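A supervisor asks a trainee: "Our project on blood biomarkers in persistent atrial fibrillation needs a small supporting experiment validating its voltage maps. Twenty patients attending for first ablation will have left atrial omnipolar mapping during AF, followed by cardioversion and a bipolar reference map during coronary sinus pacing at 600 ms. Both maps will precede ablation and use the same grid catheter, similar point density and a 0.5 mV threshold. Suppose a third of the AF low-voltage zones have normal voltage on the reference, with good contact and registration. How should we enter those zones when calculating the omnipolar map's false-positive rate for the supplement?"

Calling those zones false positives would require the reference to show that their voltage was not really low when the omnipolar map was made. Good contact and registration remove two obvious sources of error, the shared catheter and similar density make sampling an unlikely explanation, and neither map contains ablation lesions.

Could the omnipolar calculation itself produce the difference? It estimates the largest voltage across orientations, so it generally reads as high as or higher than a fixed bipole recording the same activation. That would tend to shrink low-voltage zones, whereas you are describing extra ones.

The rhythm, however, changes along with the method. During AF, rapid activation, wavefront collision and fragmented conduction reduce electrogram amplitude. Pacing at 600 ms allows recovery and more coherent activation. The same tissue can therefore truly measure below 0.5 mV in AF and above it during pacing, with both maps correct, and using one threshold does not make the measurements equivalent. Some of these zones may be healthy muscle activated chaotically, while others may contain abnormal substrate that slow pacing from one direction fails to expose. These two maps cannot separate those possibilities.

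There is also a denominator problem. Even with a true reference, a third of the AF-positive zones would be a false discovery proportion. A false-positive rate would need all reference-normal zones as its denominator.

Counting them as false positives therefore carries a substantial risk of reporting a rhythm effect as mapping error. I would enter them as discordant zones, low in AF and preserved during pacing, summarize their extent per patient, and report no false-positive rate from this comparison. For the technical validation, I would derive omnipolar and bipolar voltages from the same paced beats, provided the system retains the necessary grid signals. That tests agreement between the methods with rhythm held constant and adds no procedure time.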